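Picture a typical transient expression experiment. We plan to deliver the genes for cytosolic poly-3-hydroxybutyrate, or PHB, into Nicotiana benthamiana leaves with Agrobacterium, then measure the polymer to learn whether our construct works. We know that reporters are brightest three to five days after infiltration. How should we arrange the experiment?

Go back to the same leaves on day 5, give them the identical bacterial mixture again, and harvest on day 13. That gets you quantifiable PHB. If you harvest when the reporter is brightest, a perfectly functional construct can give you no detectable polymer. The evidence there is slim, so take an early sample to see for yourself. Does the waiting help, or the second delivery? It could be either, so keep both unless you test them separately. When your early sample is empty, let day 13 decide.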